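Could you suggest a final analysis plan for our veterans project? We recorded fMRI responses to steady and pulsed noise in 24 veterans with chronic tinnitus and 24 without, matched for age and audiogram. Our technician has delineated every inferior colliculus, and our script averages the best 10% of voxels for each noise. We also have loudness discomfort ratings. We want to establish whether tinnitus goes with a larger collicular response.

Run the comparison with a common atlas outline as well as your technician's, and declare now which is primary. In a nucleus this small, a few voxels determine the amplitude. The outline seems to be the most influential choice and can move patients' values more than controls', which matching cannot fix. Support for this is limited, so measure it directly.

1. Confirm that the technician was blind to diagnosis, and redraw if necessary.
2. Cross both outlines with three summaries: your current selection, a fixed top 10% from an omnibus F-test, and all voxels. Use the fixed set for steady versus pulsed noise.
3. Express responses as 100 × mean condition coefficient / mean baseline signal of the same voxels.
4. Tabulate group means, differences and confidence intervals, keeping the veterans and model constant.
5. For each summary, test whether individual-minus-atlas amplitudes differ between groups.
6. Where results diverge, compare mask size, alignment and temporal signal-to-noise between groups, and check that selected voxels lie within the nucleus.

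Claim an increase only if both outlines give one of similar size. Otherwise, report its dependence on method. Examine your discomfort ratings too, because even a stable increase might reflect reduced sound tolerance.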